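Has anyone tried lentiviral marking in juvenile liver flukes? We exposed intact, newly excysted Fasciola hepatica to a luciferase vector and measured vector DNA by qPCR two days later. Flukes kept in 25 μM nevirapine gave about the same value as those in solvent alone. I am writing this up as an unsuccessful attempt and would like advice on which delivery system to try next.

An inhibitor can lower vector DNA only if it reaches its target in active form, so an unchanged value does not establish failure. In intact schistosomula, antiretrovirals can leave the signal undiminished despite integration. That includes nevirapine, which needs no activation. The evidence is narrow and may not extend to Fasciola, so test your flukes before changing systems.

Compare DNase-treated vector with an equal dose held at 65°C for two hours. At 24–48 hours, early and late cDNA should be near background in the heated group.

Then sequence vector–genome junctions, because heating cannot exclude DNA delivered by intact particles. Keep reads containing the vector end and at least 30 uniquely placed fluke bases at mapping quality 30. Remove duplicates, merge sites within 250 bases, and count separately those joining the terminal CA of the long terminal repeat directly to fluke DNA.

If heating abolishes the signal and those junctions exist, integration is supported despite the nevirapine result. Checking both stocks in mammalian cells tests the reagents, but cannot show drug action inside flukes.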